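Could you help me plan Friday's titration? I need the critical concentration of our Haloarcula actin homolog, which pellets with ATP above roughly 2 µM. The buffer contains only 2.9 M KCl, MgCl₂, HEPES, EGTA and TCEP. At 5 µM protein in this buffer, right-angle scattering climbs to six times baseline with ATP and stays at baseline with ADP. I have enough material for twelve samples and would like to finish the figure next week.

Scattering rises when subunits join into assemblies large enough to stand out from background. Some halophilic actin polymer can pellet without being detectable this way, and then a crowder such as PEG is useful. Yours already gives a strong ATP-dependent rise in plain buffer, so proceed without one.

Spread your twelve samples from 0.3 to 6 µM, placing several below 2 µM. Add MgATP, wait for stable readings and subtract buffer blanks. Fit I = b + m·max(0, C − Cc), where C is total protein, and report the apparent Cc alongside your pelleting estimate.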